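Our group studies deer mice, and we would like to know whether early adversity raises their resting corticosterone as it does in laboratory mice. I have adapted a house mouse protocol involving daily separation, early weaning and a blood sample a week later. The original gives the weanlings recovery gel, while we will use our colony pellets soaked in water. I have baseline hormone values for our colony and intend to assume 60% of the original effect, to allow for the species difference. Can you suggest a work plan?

The detail that matters is your switch from gel to soaked pellets. In laboratory mice, gel that is low in protein and fat and lacks vitamins can reduce weight and raise corticosterone, while moistened complete chow leaves both close to normal. Malnutrition may supply part of the original effect, so your true difference could be near zero, and taking 60% does not cover that. This evidence comes from one strain at P21 and identifies no particular nutrient, so test it in your species.

1. Obtain the original gel's composition sheet, amount and feeding window, and ask whether chow was also available. Some gels are complete, and formulations change.

2. Choose your question. For separation with adequate nutrition, keep the pellets, be prepared for little resting rise, and consider behavior or stress reactivity. If you need elevated corticosterone, gel alone has better support, but the model becomes combined separation and nutritional stress.

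3. Agree with your veterinarian on a suitable weaning age and humane endpoints that include failure to grow. Record any rescue pellets as a treatment change.

4. Pilot normally reared controls against separated pups on each candidate food, using several litters per group. For gel, the mouse regimen is one cup for up to four pups, or two for larger litters, replaced every two to three days.

5. Calculate litters per group as approximately 16 × (SD/difference)², using the SD of litter means and the difference on your chosen food. This gives 80% power at two-sided α = 0.05. If the difference is near zero, reconsider the food or outcome.

6. Add unseparated pups weaned early onto the same food if you want to attribute an effect to daily separation.

7. Plot corticosterone against weight within each diet and sex. Elevation only in underweight pups points toward nutrition without proving it.

Normal values on pellets would not show that deer mice are more resilient than laboratory mice.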